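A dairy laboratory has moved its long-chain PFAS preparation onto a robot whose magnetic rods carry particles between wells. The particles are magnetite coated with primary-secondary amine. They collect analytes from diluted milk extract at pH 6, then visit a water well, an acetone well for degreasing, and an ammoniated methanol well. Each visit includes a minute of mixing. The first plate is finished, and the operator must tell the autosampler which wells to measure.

The answer follows from tracking what each well leaves for the next. Let B be the amount bound, and let w, a and m be the proportions of the remaining analyte released by water, acetone and ammoniated methanol.

The water receives Bw. The acetone receives B(1 − w)a. The last well receives B(1 − w)(1 − a)m.

Choosing the last well assumes that a is nearly zero, as in a weak anion-exchange cartridge's organic wash. These particles appear to bind partly by hydrophobic attraction, however, and acetone alone can release most of their load within 30 seconds. If a is roughly 0.8, even perfect final elution delivers at most a fifth of B. Moving the particles by robot does not alter that chemistry.

Measure the acetone wells, transferring their contents to fluoropolymer-free polypropylene vials. In future, freeze out fat before loading.

Evidence is limited to one laboratory's particles, so check the inferred split using blanks and spiked milk. Add labelled standards to every well after the particles leave, and calculate recovery as 100 × (found − unspiked) / added, correcting for aliquots.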